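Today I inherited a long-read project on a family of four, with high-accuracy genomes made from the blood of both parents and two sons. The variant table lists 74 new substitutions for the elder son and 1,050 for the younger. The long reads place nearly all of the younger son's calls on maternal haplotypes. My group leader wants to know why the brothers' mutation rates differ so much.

I need to establish that these are mutations at all. However accurate, reads cannot reveal a haplotype that the mother's blood has lost. A clonal deletion there would make inherited alleles look new in whichever son received that copy.

So I will map his calls first. If they crowd into one segment, I will check whether she lacks heterozygosity there compared with other genomes, and whether rare reads carry his alleles. If so, I will exclude that segment in both brothers. Age-appropriate totals afterwards would leave no rate difference to explain.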